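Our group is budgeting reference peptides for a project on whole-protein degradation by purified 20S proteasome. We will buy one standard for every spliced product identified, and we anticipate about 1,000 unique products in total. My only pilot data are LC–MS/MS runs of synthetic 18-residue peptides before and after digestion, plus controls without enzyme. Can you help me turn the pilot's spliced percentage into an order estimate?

Recalculate the percentage using only products that lack both original substrate ends, checking both splice partners. Short substrates inflate the pooled figure because end-bearing products are about half spliced, against roughly 13% of internal ones. Proteins are mostly interior, so multiply your internal fraction by 1,000. Provisionally expect around 130 standards, and check with one protein digest.

Clean the pilot list beforehand. Digested synthesis impurities can imitate splicing yet pass enzyme-free controls, so also drop products whose junctions match faulty precursors in the undigested runs. Verify key products using independently synthesized substrate.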